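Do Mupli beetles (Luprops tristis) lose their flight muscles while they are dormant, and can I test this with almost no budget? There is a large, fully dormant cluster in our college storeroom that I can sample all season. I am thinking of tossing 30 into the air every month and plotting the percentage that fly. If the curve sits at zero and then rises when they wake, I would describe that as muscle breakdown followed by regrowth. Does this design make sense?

You could get exactly that curve from beetles that were able to fly all along. Fully dormant L. tristis do not fly when tossed, but put them on a wet tile and they fly off en masse. A zero from tossing therefore tells you nothing definite about muscle. Tempting them with a lamp or food won't help, as they ignore both at this stage.

The better test costs very little.

1. Put an earthen tile in a plastic tray, with a gap between the tile and every wall.
2. Add water until the tile is half covered. You want an exposed surface surrounded by water.
3. Do a practice run and time the departures. There is no established waiting time, so choose a limit well beyond your slowest takeoff and stick to it.
4. Collect 20 beetles at random, place them on the tile, and leave them to stay or fly.
5. Write down both the number that fly and the number tested. Describe those left behind as showing no flight. Calling them flightless goes too far, since this test can miss capable fliers too.
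6. Repeat every month until after the cluster has become active again.

Be careful about explaining the takeoffs in your report. The likely reason is that wetness gives the beetles a motive to leave, and they do shelter from wetness before dormancy. However, a toss might just be over before a torpid or death-feigning beetle can rouse. The steps work whichever is true.

The behaviour is known from one site, so your first run is also a useful local check. If no beetles fly, try active ones on the same setup and then dissect some dormant ones. Plot the tile counts, and write about muscle breakdown only if the dissections show it.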